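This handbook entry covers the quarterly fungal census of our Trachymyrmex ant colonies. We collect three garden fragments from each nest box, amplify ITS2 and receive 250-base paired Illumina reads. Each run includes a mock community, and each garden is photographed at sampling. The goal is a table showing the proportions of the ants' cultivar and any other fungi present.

1. Remove primers and read-through, then view both quality profiles for each fragment. Mid-read drops can reflect particular fungi, although rare ones may leave no trace.
2. **Always run paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering, and retain complete pairs.** Reads from genera such as Trichoderma and Meyerozyma can deteriorate partway along. Unless their tails are cut, filtering and merging can erase even a garden's most abundant fungus. Relaxing maxEE is unlikely to rescue merging.
3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, which accommodates variable lengths. Learn errors from this output, denoise and merge.
4. Calculate merged pairs over raw pairs, because heavy losses identify samples needing investigation.
5. Repeat without step 2 to measure its effect. Calculate log2(trimmed proportion / untrimmed proportion) per genus and sample, listing new detections separately. Compare counts too, since one genus's recovery dilutes the others.
6. Check that long amplicons remain, because merging needs 12 overlapping bases. If they vanish, trim more gently.
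7. Compare against the mock and photographs, since these settings are not proven optimal.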